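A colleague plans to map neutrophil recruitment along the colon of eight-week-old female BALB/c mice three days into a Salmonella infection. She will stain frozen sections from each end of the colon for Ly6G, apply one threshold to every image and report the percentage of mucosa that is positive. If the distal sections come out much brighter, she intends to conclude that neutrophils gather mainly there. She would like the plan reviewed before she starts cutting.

Measuring Ly6G-positive area is the usual approach, and its flaw is that in the colon it measures epithelium along with neutrophils. In these mice, distal colonocytes express Ly6G themselves and stain strongly both before and during infection, while proximal epithelium shows little or none. Her comparison would favour the distal end even in healthy animals. A shared threshold does not help, because the background level of Ly6G differs between the very regions she is comparing.

The change that matters most is to identify neutrophils with an independent marker. Neutrophil elastase works in sections, and she can stain for it as follows.

1. Cut 10 µm frozen sections of proximal and distal colon from both infected mice and healthy controls.
2. Fix them in 4% paraformaldehyde for 15 minutes at room temperature.
3. Permeabilise in 0.3% Triton X-100/PBS for 10 minutes, also at room temperature.
4. Block in 3% BSA/PBS for 1 hour.
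5. Incubate overnight at 4 °C with conjugated antibodies against elastase and Ly6G.
6. Wash in PBS/0.1% Tween-20 and stain with phalloidin for 30 minutes.
7. Mount with DAPI and image by confocal microscopy.

She should expect the healthy distal sections to show bright Ly6G in the epithelium and few elastase-positive cells. That is the normal appearance of this tissue, and it gives her no reason to discard the controls as inflamed. Recruited neutrophils also carry Ly6G, but elastase is what distinguishes them from the colonocytes nearby.

My recommendation is that she replace Ly6G-positive area with elastase-positive cells per unit area of mucosa. She should then decide where neutrophils gather by comparing each infected region with the same region in her healthy controls.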